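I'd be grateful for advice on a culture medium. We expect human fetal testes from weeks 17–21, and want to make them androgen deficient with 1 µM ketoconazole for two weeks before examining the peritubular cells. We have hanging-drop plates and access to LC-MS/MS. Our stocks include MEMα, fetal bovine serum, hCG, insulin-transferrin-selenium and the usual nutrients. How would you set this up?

Whenever you create a deficiency by inhibiting synthesis, look through the supplements for anything that promotes that synthesis. An incomplete block can be outweighed by a stronger order to produce. On your shelf that means hCG, which is tempting because it drives fetal Leydig cells in vivo. It can cancel detectable suppression by ketoconazole, probably for this reason, and you might then describe normal peritubular cells in tissue that never lacked androgen.

Use MEMα with 10% serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Add no hCG or LH. Even at your ages, basal testosterone is sufficient to show inhibition.

Put 1 mm³ fragments in 40 µL drops, dividing each fetus between vehicle and drug, both with 0.1% DMSO. A third arm alone gets 1 IU/mL hCG, to confirm responsiveness. Change all medium every 48 hours and pool it per fragment for 14 days.

Other groups' experience is uneven, so measure testosterone before staining anything. You are looking for about 30–45% less than in the same fetus's vehicle fragments.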